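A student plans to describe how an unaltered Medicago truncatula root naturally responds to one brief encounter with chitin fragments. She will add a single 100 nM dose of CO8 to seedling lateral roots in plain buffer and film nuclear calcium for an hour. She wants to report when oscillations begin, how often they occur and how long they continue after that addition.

**Question 1. When does the fate of CO8 in the bath complicate an experiment like this?**

It does so when the applied concentration is read as a maintained one, as in a sensitivity estimate. These roots eliminate roughly half of their CO8 within 10 minutes. To slow that, one gives 1 mM acetazolamide for 30 minutes before and also during exposure, with a solvent control alongside.

**Question 2. Does this student need that treatment?**

No. She is asking about the natural response to a single addition, and the root's removal of CO8 is part of that response. Acetazolamide makes oscillations begin sooner, changing one of the very things she wants to describe. That holds whether it works by sparing CO8 or by acting on the root itself.

**Question 3. How should she proceed?**

She should keep her plan, recording a baseline, adding CO8 without inhibitor and including buffer-only roots for comparison. She should state the bath volume and report onset, frequency and duration as the response to one application of 100 nM CO8.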